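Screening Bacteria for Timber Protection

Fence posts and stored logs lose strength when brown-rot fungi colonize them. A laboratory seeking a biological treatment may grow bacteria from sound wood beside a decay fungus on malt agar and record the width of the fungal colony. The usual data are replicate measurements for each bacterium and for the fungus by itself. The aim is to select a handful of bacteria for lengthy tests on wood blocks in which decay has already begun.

A fungus that has only been restrained can resume rotting once the bacterium declines. Colony width does not reveal this, since hyphae may die after spreading or stay alive without advancing. Survival needs its own measurement.

Set up at least three plates per pairing with two or more fungal strains, as a bacterium lethal to one may spare another. Include a known inactive bacterium to show how much growth is lost simply to having a neighbor. Before the lone colonies reach the rim, calculate inhibition as 100 × (C − T)/C, where C is their diameter and T is the paired diameter.

Next, subculture equal plugs from the same position in every fungal colony, however large. After control plugs have grown well, calculate vitality as 100 × treated outgrowth/control outgrowth. Flag plugs that yield bacteria, because continuing suppression can imitate death.

Give priority to bacteria that bring vitality near zero for one strain and outperform the inactive control against the others. Agar results may not hold in wood, so include strong reversible inhibitors in the block tests too.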